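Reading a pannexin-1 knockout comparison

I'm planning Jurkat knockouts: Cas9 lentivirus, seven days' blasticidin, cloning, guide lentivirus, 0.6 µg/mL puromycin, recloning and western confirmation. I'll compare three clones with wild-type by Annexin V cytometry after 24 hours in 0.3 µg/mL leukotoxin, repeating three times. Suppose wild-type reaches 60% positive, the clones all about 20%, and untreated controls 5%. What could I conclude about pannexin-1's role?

Let's follow the cells from the starting flask to the percentage. We select with blasticidin, keep one Cas9 clone, add the guide, select with puromycin and clone again. Could we have left behind every cell capable of apoptosis? That is unlikely. Survivors carry enzymes that inactivate the antibiotics, so they gain little from a broken death pathway, and a cell that merely resisted apoptosis would still be unable to grow with translation blocked. A staurosporine or anti-Fas challenge would check this easily.

The first cloning step deserves a closer look. If all three knockouts descend from one Cas9 founder, they share its quirks, and their agreement only excludes accidents of the later cloning. Leukotoxin binds LFA-1, so a founder with little CD11a/CD18 could give resistant descendants. To explain our result, it would have to cut the response above background from 55 points to 15. Jurkat subclones do vary, so this is possible, but we would need a markedly atypical founder, and nothing here deliberately selects for low LFA-1.

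Next we add toxin, and responding cells expose phosphatidylserine, bind Annexin V and are counted. Could knockouts die but escape the count? Phosphatidylserine exposure uses scramblases and doesn't require pannexin-1, and Annexin V binds without passing through the channel. Losing pannexin-1 can increase fragmentation of apoptotic cells, but to turn 60% into 20% we would have to lose about five of every six positive cells from the gate. That would be conspicuous in the debris and cell counts.

So our likeliest reading is that pannexin-1 contributes substantially to leukotoxin-induced death, with its loss reducing the response by about 70% at this dose and time. The remaining response suggests it isn't absolutely required, and we haven't distinguished protection from delay or identified the step involved. Running the Cas9 founder alongside, or restoring pannexin-1, would secure the attribution.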